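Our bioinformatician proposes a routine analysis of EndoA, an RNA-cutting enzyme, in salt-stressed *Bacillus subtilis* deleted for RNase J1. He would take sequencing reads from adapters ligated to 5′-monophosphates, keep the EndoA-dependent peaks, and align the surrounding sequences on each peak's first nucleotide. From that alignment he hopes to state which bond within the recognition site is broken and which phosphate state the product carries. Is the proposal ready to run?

It needs revision, because the alignment would be anchored on the wrong nucleotide. EndoA produces 5′-hydroxyls, which are invisible to this ligation. In *B. subtilis* deleted for RNase J1, the visible monophosphate ends lie two nucleotides downstream, with some shifted by four or more depending on the following bases. He would misreport both bond and chemistry, and a fixed subtraction would still misplace some sites.

He should first examine expressed EndoA recognition sites and the glmS ribozyme, whose self-cleavage shows the two-nucleotide shift too. With +1 defined as the first nucleotide past the cut, he should compare counts at +1 and +3. A usable peak has over 10 reads per million coding-sequence reads. It also exceeds 7.5 times the 90% winsorized mean of the 50 downstream nucleotides, omitting the closest two.

Sites dominated by +1 need no adjustment. Empty sites say nothing until expression and cleavage are tested. Both these and any sites dominated by +3 or beyond should go forward to end-enriched RNA sequencing, called Rend-seq.

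That independent mapping is the essential addition. RNA is fragmented for 25 seconds, pieces of 15–45 nucleotides are selected, and cDNA circularization recovers the original 5′ ends. He must not treat every resulting peak as a cut, since displaced ends can be captured too, nor infer chemistry from Rend-seq alone.

For confirmation, he should run Rend-seq with T4 polynucleotide kinase dephosphorylation on a strain missing PNPase, RNase R, RNase PH and YhaM. There the upstream fragment's 3′ end remains at the cut. Both mutant backgrounds display EndoA cleavage not seen in wild type, so conclusions should specify the strains.

If Rend-seq is out of reach, he can first try phosphorylation before ligation, trusting it only if +1 reappears at glmS. He should then build the alignment on the independently confirmed cuts.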